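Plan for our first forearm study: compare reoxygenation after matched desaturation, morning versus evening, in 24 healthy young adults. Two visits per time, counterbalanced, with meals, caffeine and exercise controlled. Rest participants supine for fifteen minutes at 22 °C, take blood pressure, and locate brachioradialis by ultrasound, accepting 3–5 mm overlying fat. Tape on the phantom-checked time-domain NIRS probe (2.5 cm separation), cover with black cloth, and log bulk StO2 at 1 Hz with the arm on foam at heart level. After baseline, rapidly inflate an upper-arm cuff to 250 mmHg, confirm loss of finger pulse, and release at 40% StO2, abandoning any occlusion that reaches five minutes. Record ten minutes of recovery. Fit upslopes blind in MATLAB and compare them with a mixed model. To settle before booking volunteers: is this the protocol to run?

Releasing the cuff at a fixed saturation is sensible in principle, because a fixed duration would let differences in resting oxygen consumption change the stimulus. Several practical worries are already covered. Rapid inflation to 250 mmHg with loss of pulse makes arterial leakage unlikely, the cloth excludes stray light, and posture and temperature are controlled. A 2.5 cm separation should reach muscle beneath 3–5 mm of fat, and 1 Hz is adequate for an upslope lasting roughly ten seconds.

My concern is whether people will reach 40% within five minutes. Resting forearm muscle uses oxygen slowly, and a bulk time-domain estimate includes overlying tissue that desaturates little. The very low readings some continuous-wave devices display are not a safe guide to this instrument. As a rough estimate, a baseline of 65–70% falling by four to seven points a minute would end between 30% and 50%, and the decline often flattens late in the occlusion. Your target sits in the middle of that range. A phantom check establishes optical accuracy, but cannot show that the target is physiologically reachable.

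You could therefore abandon a substantial fraction of occlusions, and the losses would be selective. People with higher baselines, thicker fat or slower oxygen consumption would fail most often. If consumption or baseline varies between morning and evening, missingness would depend on the very comparison you are making. Repeat visits and a mixed model would not reliably recover those upslopes, and longer occlusions would add discomfort and breach your own limit.

I would hold off booking the main study and make one change: set the release target from a pilot. Run five-minute occlusions in roughly six people at both times of day with this probe, then fix a value that all reach with time to spare, perhaps near 50%. Keep everything else. I am moderately confident that 40% would lose too many visits, and quite sure that the risk justifies this small check.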